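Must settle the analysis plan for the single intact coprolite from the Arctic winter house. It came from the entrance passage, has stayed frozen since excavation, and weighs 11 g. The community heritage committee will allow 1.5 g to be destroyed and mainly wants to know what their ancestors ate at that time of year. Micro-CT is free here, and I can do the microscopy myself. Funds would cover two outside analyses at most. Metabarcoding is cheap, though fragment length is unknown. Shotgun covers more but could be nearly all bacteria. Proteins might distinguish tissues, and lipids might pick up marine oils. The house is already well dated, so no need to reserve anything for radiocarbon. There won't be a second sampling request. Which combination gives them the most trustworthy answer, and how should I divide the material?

I'd pay for shotgun sequencing and proteomics, alongside your micro-CT and microscopy. An entrance passage coprolite could easily be a dog's, however human it looks, and shotgun data can identify the producer while tolerating short fragments and revealing ancient damage. Proteins independently check the foods and may distinguish muscle, blood or roe, which microscopy largely misses.

Scan it frozen first, at a modest dose, to locate bone and plan the cut. Ask the committee now how they would like to proceed if it proves to be canine. Then sample once with clean tools, mix the interior material, and divide it by frozen weight:

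1. Allow 0.15 g for surface trimming and losses, keeping the trimmings as a contamination control.
2. Send 0.25 g for DNA. Screen about 10 million reads, then deepen the same library to 50 to 100 million if food reads appear. Get both stages quoted as one job, with blanks.
3. Hold 0.15 g for proteomics until the DNA screen is back.
4. Use 0.55 g for microscopy, rehydrated in 0.5% trisodium phosphate for about 72 hours in the fridge. Examine the coarse remains first, then parasites, then pollen.
5. Keep 0.40 g frozen for repeats, with agreement that it falls under this permission.

The screen should decide your second purchase. First compare authenticated dog and human reads, checking the gut bacteria too, since dog DNA could also come from a meal. If food DNA is present but too scarce for deeper sequencing to help, mitochondrial capture on the existing library may beat proteomics for naming species. If DNA fails altogether, I'd switch to lipids, which survive better and can indicate marine fats, though rarely species. Dog faeces may give human-like sterols and bile acids, so with that result alone, tell the committee the producer is unconfirmed. Metabarcoding is worthwhile only if fragments comfortably exceed the amplicon length and cost becomes decisive.

Check that both labs' databases cover local seals, whales, caribou, birds and fish, ideally against a food list drawn up with the committee, because missing species get assigned to relatives. When you report back, give most weight to foods found by two methods, and explain that this records a few days' meals, possibly including food stored from other seasons.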